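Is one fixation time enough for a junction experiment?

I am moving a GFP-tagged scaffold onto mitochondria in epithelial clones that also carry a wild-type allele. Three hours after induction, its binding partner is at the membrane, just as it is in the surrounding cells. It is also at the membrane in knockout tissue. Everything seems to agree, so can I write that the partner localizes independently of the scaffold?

Best answer: Not yet. A partner can fall off and be back inside an hour, while knockouts may have had time to compensate. Your wild-type allele is no guarantee either, since sudden trapping can disrupt existing complexes dominantly.

Repeat with fixation the moment induction stops and hourly thereafter, alongside uninduced tissue. Plot cytoplasmic partner intensity against cell distance from the clone, separately for each side. Release can travel into untargeted cells, so normalize only where that curve flattens. Dominance has been shown for just one scaffold, and the earliest sample will test yours.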